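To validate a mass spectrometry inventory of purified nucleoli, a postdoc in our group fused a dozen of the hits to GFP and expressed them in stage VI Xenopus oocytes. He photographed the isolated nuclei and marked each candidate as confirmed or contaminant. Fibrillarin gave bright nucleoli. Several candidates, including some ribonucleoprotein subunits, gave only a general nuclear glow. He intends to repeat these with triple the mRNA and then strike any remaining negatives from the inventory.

Retest the negatives in embryos before striking any of them. An oocyte's nucleoli are assembled before the mRNA arrives, so his screen asks only whether a newcomer can join them. Authentic residents can fail that test. Dyskerin and Nop10 show no detectable accumulation there, although their partners Gar1 and Nhp2 do. The likely reason is that stable cores seldom give up their places, in which case tripling the dose will not help. Dividing cells keep building complexes, and dyskerin does accumulate in embryos.

I would revise the work as follows.

1. Flag candidates that belong to stable, early-assembling cores, and pilot them in both systems. Send dyskerin, if it is a hit, straight to embryos.

2. Use full-length fusions, confirm that they are intact and nuclear, and keep fibrillarin as the control.

3. Inject one- or two-cell embryos with 100–500 pg, titrating to the lowest clearly visible dose. Image about a day later, after gastrulation, when nucleoli have formed.

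4. Give oocytes about 1 ng and one to three days. Isolate nuclei under oil. If the glow hides nucleoli, isolate others in oocyte Ringer's solution and let soluble protein escape for 20 minutes.

5. In unwashed nuclei only, divide background-subtracted nucleolar intensity by nucleoplasmic intensity. Values near or below one mean no enrichment in that system.

6. Map targeting regions only where the whole protein localizes. Alter partner-binding sites separately from disordered regions, keep deletions clear of those sites, and remember that endogenous protein may mask an effect. To see whether a mutant can still enter the compartment, fuse its red-tagged version to an anti-GFP nanobody and look for recruitment by GFP-fibrillarin.

The evidence for these oocyte failures is limited and qualitative, and slow exchange is an inference. Embryos may not rescue his other candidates, so he should list them as unresolved while the pilot runs.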